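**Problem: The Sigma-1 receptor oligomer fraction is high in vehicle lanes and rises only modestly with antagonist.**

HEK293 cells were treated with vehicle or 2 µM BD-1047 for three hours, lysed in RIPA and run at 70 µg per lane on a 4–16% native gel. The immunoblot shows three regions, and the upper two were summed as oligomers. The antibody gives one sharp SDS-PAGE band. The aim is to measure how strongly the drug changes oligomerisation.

**Remedy:** Put knockout and wild-type lysates on the same native gel, and reject any region that remains in the knockout. The top region is the likely offender. Then complete these steps:

1. Compare 25 and 60 µg loads. Top background should fade with less lysate, but only the knockout establishes that it is non-specific. Use the heavier load only if the regions stay separate.
2. Confirm that BD-1047 strengthens the middle region at the expense of the lowest.
3. Measure the middle as oligomers (O) and the lowest as protomers (P), which may include dimers.
4. Recalculate O/(O+P) within each lane. Do not normalise to a separate denaturing blot.

**Explanation:** An antibody that is specific for denatured receptor can still bind other material in native lysate. Counting that signal raises the baseline and compresses the drug response. For example, background equal to all the specific signal makes a true 20% fraction read as 60%.

**Caution:** The evidence covers few conditions, so repeat the knockout comparison whenever the cells, antibody or detergent change.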